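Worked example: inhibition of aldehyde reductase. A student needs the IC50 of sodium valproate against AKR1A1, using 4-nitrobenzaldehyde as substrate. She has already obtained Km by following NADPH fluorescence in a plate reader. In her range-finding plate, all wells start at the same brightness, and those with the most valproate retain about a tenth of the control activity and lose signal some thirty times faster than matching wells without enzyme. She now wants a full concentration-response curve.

NADPH fluorescence becomes unreliable for inhibition when a slow reaction is combined with an inhibitor that dims the signal. Blanks can then decline faster than reactions, and the product must be measured by chromatography and mass spectrometry. Here, even the most inhibited reaction far outruns its blank, and valproate leaves the starting brightness unchanged. The student should continue with fluorescence, as follows.

1. Prepare about ten valproate concentrations spanning both sides of the midpoint suggested by the first plate. Keep pH and solvent content constant.
2. Dispense triplicate wells containing buffer, enzyme, NADPH and inhibitor, using the same conditions as before. Include uninhibited controls and an enzyme-free blank for every inhibitor concentration.
3. Read a set of NADPH standards to confirm that the working concentration lies in the linear range of the instrument.
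4. Prewarm the plate for three minutes at the assay temperature. Start all wells, including blanks, by adding substrate to slightly below Km.
5. Record emission near 460 nm with excitation near 340 nm. Fit a straight line to the early part of each trace, before about a tenth of the limiting reactant is consumed.
6. Subtract the matching blank's rate of signal loss from that of each reaction. Divide by the slope of the NADPH calibration to obtain the rate, v.
7. Calculate percent activity as 100 × v/v₀, where v₀ is the mean uninhibited rate.
8. Fit activity = 100/[1 + ([I]/IC50)^h] by nonlinear regression, where [I] is the valproate concentration and h is the slope factor. Inspect the residuals, and confirm that inhibited slopes remain well above their blanks on the full plate.
9. Report the IC50 with its confidence interval, together with the pH, temperature and concentrations of enzyme, substrate and NADPH.

Blank subtraction amounts to only a few percent at the highest dose, so modest variation among blanks will barely move the fitted value.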